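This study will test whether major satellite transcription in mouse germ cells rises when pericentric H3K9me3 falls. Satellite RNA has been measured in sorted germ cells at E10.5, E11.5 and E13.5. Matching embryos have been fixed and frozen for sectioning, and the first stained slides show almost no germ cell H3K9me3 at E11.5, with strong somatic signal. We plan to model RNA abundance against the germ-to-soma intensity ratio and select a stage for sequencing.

The existing ratios will be withheld from the model. Routine fixation can falsely blank E11.5 germ cells while sparing somatic staining, creating a dip that would misdirect sequencing. Sections from every stage will instead be post-fixed in 4% paraformaldehyde for 30 minutes at 37 °C before staining, because added fixation preserves the signal. Antigen retrieval will not be substituted. Since support for this step is qualitative, briefly fixed slides will run in parallel. Differences will inform the model and the choice of stage only after confirmation in drying-down spreads from fresh gonadal regions.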